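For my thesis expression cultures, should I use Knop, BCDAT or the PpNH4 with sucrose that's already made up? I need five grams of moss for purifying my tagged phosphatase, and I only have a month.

Use BCDAT without sugar. Ammonium gives fast growth, and five grams fresh weight in a month is realistic from a few healthy plates. With the actin5 promoter, 1% sucrose or glucose can cost most of your protein over two to three weeks.

Blend and expand weekly at about 25 °C under long days, aiming for 20 to 30 cellophane plates or about two litres of liquid culture by week three. Spot each blend on LB and keep a backup.

- PpNH4 is similarly ammonium-rich, but its sucrose also feeds contaminants. Other promoters may tolerate sugar, so compare yield with a sugar-free culture at harvest age before relying on it.
- Knop is slower and better suited to long-term maintenance.

Blot and freeze surplus tissue at −80 °C as you go, and trial the purification on an early harvest, using phosphate-free buffers because phosphate inhibits many phosphatases.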